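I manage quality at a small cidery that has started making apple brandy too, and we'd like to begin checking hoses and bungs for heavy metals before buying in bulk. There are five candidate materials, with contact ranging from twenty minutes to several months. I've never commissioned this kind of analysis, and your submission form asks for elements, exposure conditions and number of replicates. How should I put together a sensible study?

I'd commission a migration test that mimics each part's real use, with three separate pieces per material and test liquid, plus a blank of each liquid. Ask for lead, cadmium, arsenic, nickel and zinc by ICP-MS, adding barium, aluminium and antimony, and tin for PVC or silicone. Request a lead quantification limit of 1 µg/L or lower.

Use both 3% acetic acid and 50% ethanol, and judge each element by its higher result. Acid usually extracts more zinc and aluminium, but some rubbery materials pass easily in acid and fail on lead or nickel in ethanol. For brandy parts, replace the ethanol with your own spirit at its highest contact strength. Your own cider is useful for confirming borderline results or failures in cider parts.

For briefly used hoses, request three successive 30 minute fills at 40 °C, analysing the first and third. For bungs and other prolonged contact, ten days at 40 °C is a reasonable screen. Formal compliance for months of storage may require 50 or 60 °C. Expose only the surfaces that normally get wet, after your usual cleaning.

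Give the lab the real contact areas and smallest batch volumes so they can scale results to your product, and agree pass limits for your market beforehand. If money is tight, screen one piece of each per liquid and replicate the finalists.

Before paying, ask suppliers for food contact declarations covering your alcohol strength. That may eliminate candidates, especially plasticised PVC, which can release phthalates into brandy.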